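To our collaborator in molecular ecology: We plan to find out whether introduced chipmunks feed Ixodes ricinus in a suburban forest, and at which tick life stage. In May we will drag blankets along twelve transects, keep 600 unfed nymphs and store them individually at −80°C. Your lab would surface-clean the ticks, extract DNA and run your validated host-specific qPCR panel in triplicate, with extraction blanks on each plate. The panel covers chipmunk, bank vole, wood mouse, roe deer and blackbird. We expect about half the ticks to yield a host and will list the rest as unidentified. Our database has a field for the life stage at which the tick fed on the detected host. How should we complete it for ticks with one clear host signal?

The ticks will be unfed nymphs collected while questing. Ixodes ricinus takes one blood meal in each active stage, so a flat nymph has fed as a larva, moulted, and is now looking for its second host. Any host DNA remaining inside it should come from that larval meal, which makes larva the natural entry.

For that entry to be wrong despite good laboratory work, the DNA would most plausibly have come from an interrupted nymphal meal. A nymph could attach to a chipmunk, be groomed off early and resume questing while still looking flat, and its fresh DNA might outcompete an old larval remnant. That is possible, but it requires an early detachment, survival and recapture. Every nymph, by contrast, has had a full larval meal. I expect interrupted feeding to account for few signals, too few to change the coding rule.

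Carryover from the mother's meal is much less plausible, because the DNA would have to persist through the egg, the larva and a moult. Surface contact and laboratory contamination are addressed by cleaning, individual storage and extraction blanks, while the validated panel and triplicates limit misidentification. The expected failure to identify half the ticks fits months of DNA degradation and some hosts being outside the panel. It may bias host proportions, but it does not alter the stage represented by a positive result.

The real limit concerns what the project can say about life stage. A chipmunk signal would show that chipmunks feed larvae that survive to become nymphs. These samples cannot show whether chipmunks also feed nymphs, since that meal would be detected in questing adults. An absence of nymphal meals in the database will therefore reflect the sampling design.

For ticks with one clear host signal, enter larva as the feeding stage, with the detected species as the host. Keep nymph in a separate field for stage at collection, and note in the field definition that feeding stage is inferred from the life cycle. I am very confident in this rule, and it needs no additional assay.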